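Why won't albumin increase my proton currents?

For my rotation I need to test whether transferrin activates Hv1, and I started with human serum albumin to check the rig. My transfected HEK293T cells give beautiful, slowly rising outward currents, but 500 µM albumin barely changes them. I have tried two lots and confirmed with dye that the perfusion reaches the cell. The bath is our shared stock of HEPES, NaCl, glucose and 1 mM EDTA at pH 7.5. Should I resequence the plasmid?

Change the bath before you touch the plasmid. EDTA gets into these recipes because trace zinc inhibits Hv1, but in HEK293T cells it also pulls the activation midpoint down by some 40 mV. That is about as far as albumin moves it, and the two effects do not add. More lots of albumin won't help, and transferrin could be hidden in the same way.

Start by making your own external solution, leaving out chelators and divalent salts: 100 mM NaCl, 100 mM HEPES and 10 mM glucose at pH 7.5. For the internal solution, replace HEPES with 100 mM Bis-Tris and set the pH to 6.5.

Next, split off four portions of bath. Leave one plain, add albumin to one, add 1 mM EGTA or EDTA to one, and add both to the last. Readjust their pH. If masking is the trouble, all three treated portions should give similarly left-shifted curves. Redo this check for transferrin and for any new cell type, because the overlap varies.

To get the curves, hold at −60 mV and deliver a 1.5 s pulse every 10 s, increasing to +60 mV. Measure the reversal potential, Vrev, and compute G = I/(V − Vrev). Obtain the midpoint V½ from G = Gmax/[1 + exp(−zF(V − V½)/RT)], with z the effective gating charge, F the Faraday constant, R the gas constant and T the absolute temperature.

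If transferrin then works, it might still be acting by capturing metal, and adding chelator back cannot settle that. See whether the response survives in H140A, a mutant with much weaker zinc binding. Then try S3–S4 loop substitutions or a loop from an insensitive homolog, remembering that altering H193 also disturbs zinc coordination. Finally, seek independent evidence of association through FRET or single-molecule colocalization, alongside a size-matched unrelated protein. Even with binding established, metal removal may explain part of the shift.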